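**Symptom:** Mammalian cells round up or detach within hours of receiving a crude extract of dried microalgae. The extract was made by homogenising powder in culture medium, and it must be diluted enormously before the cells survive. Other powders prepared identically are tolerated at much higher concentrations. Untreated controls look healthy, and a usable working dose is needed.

**Likely cause:** Material dried onto the biomass may be responsible. Growth-medium salts are suspected but unconfirmed. Filtering or spinning the lysate leaves dissolved residues in place, and dilution sacrifices algal dose.

**Remedy:** Start again and wash all powders before breaking the cells. Gently suspend each at 10% w/v in isotonic medium, pellet slowly and remove the liquid. Repeat, refill to the original volume and homogenise. Retitrate against unwashed extract, since tolerance may improve severalfold or by orders of magnitude.

**Check:** Toxic washes support this diagnosis, provided the better-tolerated extract retains most of its protein and pigment.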